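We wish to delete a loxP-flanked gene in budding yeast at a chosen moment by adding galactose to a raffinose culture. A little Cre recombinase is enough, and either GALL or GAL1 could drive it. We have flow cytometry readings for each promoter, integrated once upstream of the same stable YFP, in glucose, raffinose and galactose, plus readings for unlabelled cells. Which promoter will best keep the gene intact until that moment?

At steady state, fluorescence is F = A + cs/(g + d), with autofluorescence A, brightness c, synthesis rate s, growth rate g and degradation rate d. A degron raises d, burying weak expression, so use stable YFP. Subtract medium-matched A and normalize:

Leak = (F − A) in raffinose / (F − A) for induced GAL1.

Uninduced s depends on repression, so induced strength cannot predict it. GALL, roughly fiftyfold weaker, leaks more in raffinose, probably because truncation breaks the Gal4 site pair needed for full Gal80 repression. Glucose conceals this. Start with GAL1, then check uninduced excision directly.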